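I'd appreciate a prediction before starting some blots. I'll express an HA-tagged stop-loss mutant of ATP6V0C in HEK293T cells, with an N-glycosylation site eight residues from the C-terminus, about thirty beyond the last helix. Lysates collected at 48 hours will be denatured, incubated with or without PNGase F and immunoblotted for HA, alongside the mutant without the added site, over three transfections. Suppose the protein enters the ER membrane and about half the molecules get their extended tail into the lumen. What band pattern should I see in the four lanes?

Your readout depends on a lumenal tail actually acquiring a visible glycan, so I would check that first. ER entry is given, and a site about thirty residues beyond the helix comfortably clears the roughly 12–14 that oligosaccharyltransferase needs. Being eight residues from the end means the site is reached after translation finishes, but HEK293T cells have the STT3B complex, which handles such sites. Modification would have to be very poor to erase the signal. Partial occupancy is more plausible, particularly with an NXS site rather than NXT, and would only weaken the upper band.

Could the shift be too small to see? One glycan adds roughly 2–3 kDa to a protein of roughly 20 kDa, which a 15% or Tris-tricine gel should readily resolve. This very hydrophobic protein can aggregate when boiled, so denature it gently, but that is a handling detail and does not alter the prediction.

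You should see a doublet in the untreated lane with the added site: a lower, unglycosylated band and an upper band roughly 2–3 kDa heavier. The upper band should carry up to about half the signal, perhaps somewhat less. With PNGase F, the doublet should collapse into a single, stronger band at the lower position. The mutant without the added site should give one band at essentially that same lower position, both with and without enzyme. Treat the upper band's share as an approximate measure of tail translocation, since incomplete glycosylation or unequal turnover over 48 hours can move it away from 50%.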